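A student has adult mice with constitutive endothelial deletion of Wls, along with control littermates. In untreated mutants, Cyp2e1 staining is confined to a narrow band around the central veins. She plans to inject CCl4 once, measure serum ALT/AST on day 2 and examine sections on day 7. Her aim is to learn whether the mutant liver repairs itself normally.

1. Why would predicting intermediate injury mislead her? These mutants can show no detectable damage despite retaining Cyp2e1, so intact sections on day 7 would not demonstrate repair.

2. Does a narrow band always mean full protection? It does not. Other zonation mutants can sustain reduced or unchanged injury, so she must compare each genotype's ALT/AST and necrosis with identically dosed controls.

3. How can she test repair? She should switch to Cdh5-CreERT2, inject CCl4 before starting tamoxifen, and verify similar initial injury in mutants and Cre-only controls before comparing recovery.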